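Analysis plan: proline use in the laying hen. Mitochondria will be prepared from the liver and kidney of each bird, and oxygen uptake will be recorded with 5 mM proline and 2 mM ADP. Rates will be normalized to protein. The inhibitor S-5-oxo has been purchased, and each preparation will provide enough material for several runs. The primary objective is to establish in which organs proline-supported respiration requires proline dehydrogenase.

Conventionally, an organ unresponsive to the inhibitor would be scored as enzyme-independent, but that assumes the inhibitor works everywhere. In mice, 10 mM S-5-oxo suppresses liver mitochondrial respiration on proline and misses kidney, while tetrahydro-2-furoic acid (THFA) suppresses both. That pattern rests on limited evidence and may differ in hens. We will therefore base the primary analysis on 2, 5 and 10 mM THFA at fixed proline, verifying enzyme inhibition at those doses in permeabilized mitochondria from each organ. Resistance to S-5-oxo alone will be classified as inconclusive.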